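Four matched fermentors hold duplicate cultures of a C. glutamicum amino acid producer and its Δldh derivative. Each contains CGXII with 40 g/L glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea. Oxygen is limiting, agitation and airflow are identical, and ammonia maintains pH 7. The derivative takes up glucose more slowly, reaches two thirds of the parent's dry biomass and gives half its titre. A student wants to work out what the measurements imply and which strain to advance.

The usual approach is to attribute the growth deficit to the deletion, probably through lost NAD+ regeneration, and advance the better producer. Its flaw is that an omission from the medium can produce a similar deficit. Following how the data arise shows whether that matters here.

1. Glycolysis reduces NAD+ to NADH. When oxygen is scarce, lactate formation reoxidises much of that NADH, so deleting ldh can slow glucose uptake and growth.

2. Excreted acids trigger the ammonia pump. Lactate and acetate each require about one ammonia, and succinate requires two. Dosed nitrogen in g/L is therefore about 14 × (lactate + acetate + 2 × succinate), with acids in mol/L. A strain making less acid receives less nitrogen.

3. Urea supplies nitrogen independently of that pump, and releases CO2 that could support NAD+ regeneration through succinate. When it is left out, a Δldh strain can lose about half its biomass and regain it once urea is added. The evidence is narrow and the mechanism unproven, so urea-free cultures call for a comparison with and without it.

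4. These vessels already contain the standard 5 g/L of urea. Its omission cannot explain the deficit, and no urea rescue experiment is needed. Oxygen supply is matched too, so the student can compare the strains directly.

5. Titre equals biomass multiplied by product per biomass. At the common sampling time, the mutant's relative product per biomass is therefore (1/2) ÷ (2/3) = 3/4. It makes fewer cells and less product per gram of cells.

6. Finish by calculating yield as product formed divided by glucose consumed, and volumetric productivity as titre divided by elapsed time. Check that the duplicates agree.

On the figures in hand, advance the parent. Report the growth deficit as a cost of the deletion under these conditions, with restricted NAD+ regeneration as a reasonable working explanation.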